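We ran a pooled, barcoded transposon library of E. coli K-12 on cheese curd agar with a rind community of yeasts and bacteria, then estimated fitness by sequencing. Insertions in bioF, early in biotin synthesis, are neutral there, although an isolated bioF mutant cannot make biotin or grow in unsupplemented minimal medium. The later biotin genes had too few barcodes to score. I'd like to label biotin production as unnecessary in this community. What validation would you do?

Most people would first retest a clean bioF deletion, but that could faithfully repeat a misleading result. Rind organisms may release intermediates such as dethiobiotin, which the mutant can still convert to biotin using BioB.

Build in-frame deletions of both bioF and bioB in the same parent, and measure their fitness against that parent on curd with the community. Then grow all three separately in biotin-free medium with and without a noninhibitory dose of dethiobiotin. Include solvent and uninoculated controls, and measure growth and biotin itself by LC-MS.

If only the bioB mutant loses fitness on cheese, and feeding rescues the bioF mutant but not the bioB mutant, the cells probably depend on making biotin from external precursor. If both lose fitness, internal synthesis is likely needed. If neither does, their own production is probably dispensable there, perhaps because finished biotin is available.

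Complement bioB and assay the curd for both compounds. Any donor used to test cross-feeding must be unable to make biotin. Meanwhile, label bioF dispensable and leave biotin production unresolved.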